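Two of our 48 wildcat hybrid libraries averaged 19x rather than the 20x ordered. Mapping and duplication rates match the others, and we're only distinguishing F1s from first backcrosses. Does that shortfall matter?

No, 19x is ample, so keep both libraries and analyse them with the rest. A 5% shortfall is ordinary variation from pooling, and the matching mapping and duplication rates give no reason to suspect poor libraries.

At markers fixed for different alleles in wildcats and domestic cats, an F1 should be heterozygous almost everywhere, while a first backcross should be heterozygous at about half. That difference is clear at a fraction of your depth.

- Use the same filters for all 48. A minimum genotype depth of about 8 and genotype quality of 20 are reasonable, whereas a depth cutoff near 20 would discard much of your good data.
- Choose a few hundred to a few thousand strongly differentiated autosomal SNPs using unadmixed reference animals. Leave out the X, since males have only one copy.
- Plot interclass heterozygosity against hybrid index, for example with triangulaR. F1s should sit near 1.0 heterozygosity and 0.5 ancestry, with backcrosses scattered around 0.5 heterozygosity and 0.25 or 0.75 ancestry.

If you want a probability for each assignment, run NewHybrids on about 200 well-spaced markers.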